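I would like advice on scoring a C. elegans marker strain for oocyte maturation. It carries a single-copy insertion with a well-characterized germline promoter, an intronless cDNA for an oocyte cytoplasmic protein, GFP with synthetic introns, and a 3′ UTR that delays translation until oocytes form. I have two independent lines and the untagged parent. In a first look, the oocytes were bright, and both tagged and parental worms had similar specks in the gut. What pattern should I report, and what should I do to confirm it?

The expected pattern is germline transcription with protein appearing in oocytes, and you can confirm it in the ordinary way.

A germline promoter can be a poor guide when it drives a genomic coding region. Native introns may carry enhancers, and intronic sites for GATA factors are a suspected cause of intestinal expression from such constructs. Your coding region is a cDNA, and the only introns are the synthetic ones in GFP. That cause is therefore absent, and you have no native introns to scan or replace.

1. Start from the promoter's known pattern, which is the germline.

2. Narrow it using the 3′ UTR. You should see little protein in the distal gonad and more as oocytes develop. Maternal protein may carry over into early embryos.

3. Grow both lines and the parent together, and mount them at the same adult age, since gut autofluorescence changes with age.

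4. Image whole animals at identical settings. Take one exposure that leaves the oocytes unsaturated and a longer one for dim tissues.

5. For each tissue you score, subtract the mean intensity of the same region in the parent, and compare the remainder with the variation among parental animals. Gut specks of similar brightness in tagged and untagged worms are what autofluorescent granules should look like. If the measurements agree with your first look, report them as background.

6. Check that the two insertions give the same pattern, and then use either as your marker.

Any transgene can be misexpressed through its promoter, UTRs or insertion site, which is why the routine whole-animal check is worthwhile. Nothing you describe points that way, so there is no reason to rebuild the construct or search for intestinal RNA. If the checks hold, report oocyte expression with no intestinal signal detectable above the untagged control.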